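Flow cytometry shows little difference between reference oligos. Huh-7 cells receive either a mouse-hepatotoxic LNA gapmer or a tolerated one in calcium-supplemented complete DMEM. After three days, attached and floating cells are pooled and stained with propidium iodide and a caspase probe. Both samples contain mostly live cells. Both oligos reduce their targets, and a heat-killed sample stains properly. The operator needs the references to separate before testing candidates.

Most people first adjust the gates or add more oligo, but staining and delivery already work. The likelier cause is glucose, which lets hepatoma cells survive mitochondrial damage through glycolysis. Make them depend on respiration by dosing for two to five days in glucose-free DMEM supplemented with 10 mM galactose, 10% FBS and 9 mM CaCl₂. Expect clearer death and caspase staining with the toxic reference. Experience with gapmers is limited, so verify that untreated cells and those given the tolerated oligo stay healthy in this medium.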